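To find out how strongly one bud suppresses another, botanists grow a piece of stem bearing two and compare their final lengths. In some Arabidopsis lines, however, the leader stops, for unknown reasons, and the suppressed bud then draws level. Strong competition gets scored as weak. A finishing position, in any field, can conceal who moved first.

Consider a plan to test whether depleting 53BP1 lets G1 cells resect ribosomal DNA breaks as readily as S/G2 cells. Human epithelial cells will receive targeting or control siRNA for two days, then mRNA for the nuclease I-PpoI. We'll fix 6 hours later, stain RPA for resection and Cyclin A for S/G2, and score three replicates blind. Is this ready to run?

We are asking who is held back, yet recording only the finish, when a laggard may have made up the ground. S/G2 cells are our leading bud, with nucleolar RPA inside 2 hours. G1 cells are the suppressed one, starting at about 4. Nothing says that the leader must stop here; the proposed explanation is that continued cutting leaves breaks which even G1 eventually resects. By 6 hours, control G1 cells may already be positive, leaving little for depletion to add. We could dismiss a real restraint, and all three replicates would agree.

The schedule must change, because the cell cycle restriction we hope to lift is clear only early. Fix both siRNA conditions at 0, 1, 2, 4 and 6 hours. Verify similar cutting with γH2AX, and count RPA-positive cells as a fraction of damaged cells in each stage. Ask whether depletion raises the G1 fraction at 1 to 2 hours, and treat the later G1 rise as a separate result.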